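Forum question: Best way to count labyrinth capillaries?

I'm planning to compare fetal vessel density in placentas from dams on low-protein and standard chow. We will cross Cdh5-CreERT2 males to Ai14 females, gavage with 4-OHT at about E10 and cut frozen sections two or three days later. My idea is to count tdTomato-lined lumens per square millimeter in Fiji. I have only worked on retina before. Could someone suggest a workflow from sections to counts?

Best answer: A red lining appears wherever Cre has removed the Ai14 stop cassette in the lining cells or their ancestors, whatever type of cell they are. In the placenta, this driver does that in trophoblast too. After a pulse at E10.5, the E12.5 labyrinth has tdTomato in sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast (SynT-I), besides most fetal endothelium and hematopoietic progenitors. Maternal blood spaces therefore have red edges, and your macro would count them as capillaries. A diet effect on those spaces could then pass for a change in fetal vessel density.

Your dose and timing may give a different pattern, so build the check into the workflow:

1. Keep Cre-negative littermate placentas from the gavaged dams, and process them with the Cre-positive ones from both diets.
2. Co-stain for tdTomato, MCT1 at 1:200 and Endomucin. Goat anti-Endomucin is used at 1:200 and rat at 1:100.
3. Image everything at matched settings. Red signal without Cre is background or leak.
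4. Draw your region around the labyrinth. Expect strong labeling around maternal vessels in the decidua as well, where invasive trophoblast carries the reporter.
5. Examine MCT1-positive, Endomucin-negative cells. Cre-dependent signal there means trophoblast is labeled.
6. Where the two syncytial layers blur together, stain a neighboring section for MCT1 plus MCT4 (1:200) and use a confocal. Don't rely on MCT4 alone, since the SynT-II layer it marks is unlabeled and you would miss the problem.

Your original count is valid for samples that turn out to have well-labeled endothelium and unlabeled MCT1-positive cells. Until you have shown that, write the macro to count Endomucin-lined profiles per square millimeter of labyrinth, and record tdTomato as a property of each vessel it finds.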